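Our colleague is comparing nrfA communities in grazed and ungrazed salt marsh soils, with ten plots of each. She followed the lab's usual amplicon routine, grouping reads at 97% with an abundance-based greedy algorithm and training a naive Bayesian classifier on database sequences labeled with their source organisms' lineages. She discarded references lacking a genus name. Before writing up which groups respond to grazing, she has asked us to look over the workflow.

The most important revision concerns the reference labels. Similar nrfA sequences occur in different phyla, while members of one taxon can carry very different versions. Her labels will split bootstrap support, so many OTUs may stop at Bacteria despite having close relatives in the database.

She should assign every gene copy to a published clade by its position on a protein tree, flagging uncertain copies as unassigned. Discarded clones that fall within clades should be restored with padded ranks. Each lineage should then read `CladeX_Bacteria;CladeX_Phylum;CladeX_Class;CladeX_Order;CladeX_Family;CladeX_Genus;`. Support can now collect at the clade, which she should report alongside the deepest supported taxon.

The size of the gain is uncertain. She can measure it by classifying against identical references with and without prefixes, and use held-out sequences to check errors and adjust an initial cutoff of 50.

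We also recommend reclustering with OptiClust at 97%. Greedy clustering can bury distinct variants in abundant OTUs and hide a grazing effect, and tightening it to 98% may only multiply OTUs. She should test the whole table over about ten rarefactions.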